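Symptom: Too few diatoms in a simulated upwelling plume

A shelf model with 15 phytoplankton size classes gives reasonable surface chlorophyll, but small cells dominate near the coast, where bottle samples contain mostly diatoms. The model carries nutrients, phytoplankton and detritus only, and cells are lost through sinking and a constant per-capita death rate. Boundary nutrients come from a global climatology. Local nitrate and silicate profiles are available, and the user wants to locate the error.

Start with the usual check of nutrient supply and diatom growth parameters. Compare modeled source water with the local profiles, correct any silicate or nitrate shortfall, and then vary diatom growth and sinking rates one at a time. Judge each change against the bottle samples.

In models with several grazer sizes, this symptom can arise because one shared low-prey refuge shelters tiny cells, and feeding thresholds should then rise with grazer volume. This model has no grazers, and its death rate never eases at low abundance. There is no refuge to correct, so proceed with ordinary calibration.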